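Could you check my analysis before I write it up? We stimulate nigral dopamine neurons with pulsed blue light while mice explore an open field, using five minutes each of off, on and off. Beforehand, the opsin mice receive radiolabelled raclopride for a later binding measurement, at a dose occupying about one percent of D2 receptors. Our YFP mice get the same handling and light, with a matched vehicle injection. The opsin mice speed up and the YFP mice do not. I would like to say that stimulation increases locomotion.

You can use the ordinary comparison between your two groups. The deciding detail is the occupancy. At about one percent, raclopride is acting as a tracer and leaves D2 signalling essentially intact. Suppressing movement takes blockade of a large share of the receptors, so both groups are effectively undrugged.

At a behaviourally active dose, I would have asked for YFP mice on raclopride too. Such a dose can change the response to light delivery itself, and a flat trace from vehicle controls would then tell you little about the treated animals. Your dose does not create that difference in state.

First, calculate each mouse's distance per minute during stimulation and subtract its baseline value. Next, subtract the mean YFP change from the mean opsin change and put a confidence interval on the difference, treating the mouse as the unit. Finally, plot all three phases to show whether activity recovers.

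If the difference is reliably positive, say that stimulation increases locomotion. Make no claim about D2 dependence, because nearly all those receptors remained available.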